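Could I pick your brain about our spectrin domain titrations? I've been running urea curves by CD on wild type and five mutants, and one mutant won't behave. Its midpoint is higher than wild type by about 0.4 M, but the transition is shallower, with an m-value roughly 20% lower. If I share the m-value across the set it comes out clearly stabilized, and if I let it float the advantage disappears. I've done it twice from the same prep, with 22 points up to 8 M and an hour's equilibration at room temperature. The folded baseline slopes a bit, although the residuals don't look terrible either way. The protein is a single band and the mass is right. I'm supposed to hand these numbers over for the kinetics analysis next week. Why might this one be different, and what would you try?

My best bet is that the baselines are distorting the fit. A higher midpoint leaves less unfolded baseline below 8 M, and a sloping folded baseline trades off against the m-value without spoiling the residuals. Since ΔG is the m-value times the midpoint, that easily erases your gain. Refit today with the unfolded slope shared across the set and the m-values free. If this mutant's confidence interval includes the common value, sharing is reasonable.

The next possibility is incomplete equilibration, since spectrin domains vary enormously in their rates and relaxation is slowest near the midpoint. Prepare midpoint samples from both folded and unfolded protein, and read them at one hour and overnight. If they disagree at one hour, incubate longer, using fresh urea and a fixed temperature.

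Third, both runs used one prep, and a gel and mass won't reveal soluble oligomers. Run size exclusion and repeat a few transition points at fivefold lower concentration. If either suggests association, use freshly isolated monomer, ideally from a new prep.

Finally, the low m-value could be real, reflecting an intermediate or a more compact denatured state, especially if the mutation adds hydrophobicity or changes a charge. Check too whether it sits in a helical segment that frays independently. CD counts every helix, so stabilizing that segment may shift the curve with little gain for the core, which the shared fit would then overstate. Repeat the curve alongside wild type with about 35 points up to 9 M, reading CD and tryptophan fluorescence on the same samples. Curves that don't coincide point to an intermediate, in which case a two-state ΔG is unreliable. If the unfolded baseline is still short, compare both in guanidinium.

For next week, hand over the midpoint and both fits, marked provisional. Include ΔΔG at a urea concentration between the two midpoints, where the choice of m-value matters much less. Ask for this mutant's chevron first, because its limb slopes give an independent m-value. A normal kinetic value would support the shared fit, while a similarly low one would mean the difference is real.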